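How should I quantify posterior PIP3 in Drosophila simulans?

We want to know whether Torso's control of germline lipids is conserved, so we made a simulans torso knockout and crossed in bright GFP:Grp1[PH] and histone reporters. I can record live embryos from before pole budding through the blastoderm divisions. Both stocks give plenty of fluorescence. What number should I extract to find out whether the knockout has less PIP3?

Best answer: The customary number is pole intensity over trunk intensity, but it can hide or reverse a decrease. In melanogaster, this reporter, when abundant, can remain polar and cover more territory without Torso. Binding to other phosphoinositides when PIP3 runs low is one untested explanation.

Work at the scale of single buds instead. Stand embryos on their posterior ends and take stacks every 30 seconds. Segment buds and nuclei in 3D. Shrink each bud mask and remove the nucleus to get cytoplasm, then subtract the shrunken mask from an expanded one to get membrane. Retain membrane pixels above 105% of mean perinuclear cytoplasm. Divide raw membrane mean by raw cytoplasm mean, and average the buds in each embryo.

Synchronize the curves on cycle 10 metaphase, keeping the previous five minutes. In melanogaster, expect mutants to be lower at metaphase but possibly indistinguishable 150 seconds before. Support for that timing is limited, and your species may differ, so fix your test time using separate pilot embryos. Then run a Mann–Whitney test on the per-embryo values.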